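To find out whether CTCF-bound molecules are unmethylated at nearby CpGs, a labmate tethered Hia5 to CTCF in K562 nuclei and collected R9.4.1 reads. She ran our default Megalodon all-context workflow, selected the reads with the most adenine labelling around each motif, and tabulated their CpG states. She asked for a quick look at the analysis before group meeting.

Her selection picks out the reads that this model handles worst, because dense 6mA can leave its CpG calls little better than chance. She should replace them with calls from Nanopolish, whose hidden Markov model remains dependable without any adenine modelling. Log-likelihood ratios of 1.5 or more indicate methylation, those of −1.5 or less indicate none, and the remainder are omitted. She should define binding separately from 6mA windows of about 50 bp, then pair results by read and location. The supporting evidence is limited, so a bisulfite check within peaks is worthwhile.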